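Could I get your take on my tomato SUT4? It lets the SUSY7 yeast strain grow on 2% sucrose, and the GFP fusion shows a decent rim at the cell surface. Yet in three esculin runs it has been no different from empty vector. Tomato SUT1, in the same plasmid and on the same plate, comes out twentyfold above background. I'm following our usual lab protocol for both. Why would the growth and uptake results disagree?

Most likely both results are right, and I'd first suspect too little esculin, if your protocol uses the usual 1 mM. SUT4 proteins generally have lower affinity than SUT1, so a working one can sit at vector background at that concentration, whereas 2% sucrose is about 58 mM. Days of growth can also reveal a flux too small to see in an hour. Your SUT1 signal only shows that the assay suits a high-affinity transporter, while the growth and GFP rim argue that some SUT4 reaches the surface.

Try one run with 1, 2, 4 and 8 mM esculin, at pH 4 and 5, for one and three hours, with matched vector controls. The best bet is 8 mM at pH 5, but results vary between labs, so check it for your protein. Make sure the esculin stays dissolved. If the signal climbs above vector, add 20 mM sucrose during uptake, with glucose and sorbitol as separate controls. Sucrose should lower it more than they do, though only partly at such a modest excess.

The other good possibility is that your SUT4 carries sucrose but handles esculin poorly. Esculin is only a surrogate, and acceptance varies among sucrose transporters. If 8 mM is still flat, the deciding experiment is radiolabelled sucrose uptake over about one to ten minutes, with and without excess esculin. Sucrose uptake that esculin doesn't inhibit points to poor recognition, while inhibition suggests binding without proving transport. Oocyte electrophysiology is a good alternative if you have access.

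Before relying on the growth result, make sure fresh transformants clearly outgrow empty vector in a dilution series, because SUSY7 can show background growth. Use filter-sterilised sucrose to avoid hydrolysis. If that holds and more esculin doesn't help, I'd use sucrose assays for SUT4 and report esculin uptake as undetectable under your conditions.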